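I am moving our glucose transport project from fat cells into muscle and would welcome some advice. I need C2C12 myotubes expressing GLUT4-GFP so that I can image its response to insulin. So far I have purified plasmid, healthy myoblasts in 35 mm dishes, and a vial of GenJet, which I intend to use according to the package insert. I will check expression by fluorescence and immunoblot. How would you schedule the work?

Skip the insert's suspension step, since cells treated that way make sparse, faint myotubes. Transfect yours in their dishes once they are about 95% confluent.

Let 2 µg plasmid and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes. Swap the culture medium for a further 200 µL serum-free DMEM and add the mixture, which together just cover the cells. Allow 20 minutes at 37°C, top up with 2 mL growth medium, and begin differentiation after 3.5 hours. This is unverified for GLUT4, so check fusion and brightness in a pilot dish.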